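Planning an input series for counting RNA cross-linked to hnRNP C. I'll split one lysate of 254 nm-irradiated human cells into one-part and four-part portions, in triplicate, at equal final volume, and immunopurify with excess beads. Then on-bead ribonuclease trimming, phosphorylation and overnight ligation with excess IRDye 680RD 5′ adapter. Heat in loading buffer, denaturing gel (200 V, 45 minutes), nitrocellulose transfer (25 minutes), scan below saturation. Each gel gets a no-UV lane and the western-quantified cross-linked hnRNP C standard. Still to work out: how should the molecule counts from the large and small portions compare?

I picture myself as an RNA fragment covalently attached to hnRNP C. My cross-link formed before the lysate was divided, so the large portion simply holds four times as many molecules like me. With beads in excess and volumes equal, I have about the same chance of capture in either tube.

Next the ribonuclease trims me, while the protein shelters the stretch it holds. Could I be cut differently in the more crowded tube? Most competing RNA has been washed away, so the enzyme is unlikely to be overwhelmed, and a slightly longer fragment still offers just one 5′ end. I am phosphorylated and then wait overnight for an adapter. Some of my neighbours never receive one, but with adapter in excess, that fraction should be similar in both tubes.

Now I carry a dye, and I wonder whether it will still shine when I reach the scanner. It spends the night in mild buffer, a few minutes hot, 45 minutes in the gel and 25 minutes in transfer. IRDye 680RD is a robust label, routinely used on gels and membranes, and none of this should destroy much of it under ordinary protection from light. More importantly, its chance of fading doesn't depend on how many other molecules share my tube. Even a 30% loss in both samples would leave the ratio untouched. Turning fourfold into threefold would require the large portions to lose a quarter of their signal relative to the small ones, and I see no cause for that with parallel handling. I arrive denatured, but still cross-linked and labelled, which is all the measurement needs.

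After subtracting the no-UV background, I expect the large portions to give about four times the molecule count of the small ones, and about the same count per unit of lysate. Shared losses matter for calibrating absolute numbers, but they cancel in this comparison.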